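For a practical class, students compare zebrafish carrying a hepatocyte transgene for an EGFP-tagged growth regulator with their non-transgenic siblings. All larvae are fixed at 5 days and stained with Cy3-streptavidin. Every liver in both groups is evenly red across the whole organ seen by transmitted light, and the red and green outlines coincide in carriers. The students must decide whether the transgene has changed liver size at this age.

**Question 1. The usual approach traces every liver in Cy3, which can understate size. When does that happen?**

It happens when altered hepatocytes stop staining for endogenous biotin. UHRF1 overexpression does this between days 5 and 7, while sibling livers stay bright. Such an experiment calls for EGFP outlines in carriers and Cy3 outlines in siblings, once the labels have been shown to agree in younger carriers.

**Question 2. Does that concern apply to the class?**

It does not. The students are asking about a single age, and at that age the stain covers the entire liver in both groups. Whatever might happen in older fish cannot affect these images, so they should use Cy3 for every larva.

**Question 3. How should they obtain their answer?**

They should hide the genotypes, outline each left lobe without gut or yolk, and take natural logarithms of the areas. The size ratio is exp(mean carrier log area − mean sibling log area). They should present it, with a confidence interval, as a ratio of projected left-lobe areas.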